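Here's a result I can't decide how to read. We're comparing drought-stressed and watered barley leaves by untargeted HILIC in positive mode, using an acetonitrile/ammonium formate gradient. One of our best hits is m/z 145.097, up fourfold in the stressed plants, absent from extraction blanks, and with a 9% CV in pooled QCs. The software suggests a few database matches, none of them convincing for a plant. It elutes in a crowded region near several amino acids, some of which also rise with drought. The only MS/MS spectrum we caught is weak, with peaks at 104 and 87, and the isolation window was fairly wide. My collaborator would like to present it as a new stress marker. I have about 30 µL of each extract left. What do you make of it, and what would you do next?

I think this is probably the acetonitrile adduct of GABA. Protonated GABA is 104.071, and acetonitrile adds 41.027, matching your feature. The 104 fragment fits loss of acetonitrile, and 87 fits a further loss of ammonia. GABA commonly rises with drought, and its adduct would also be reproducible and absent from blanks. The wide isolation window makes those fragments only suggestive, so I'd check in this order:

1. Overlay 145.097, 104.071 and 87.044 in your existing data. Matching peak shapes and tight correlation across samples support an adduct. Use narrow mass windows to exclude choline at 104.107. A weak or missing 104 doesn't rule GABA out, since a small amine's adduct can dominate, especially with an unheated probe.
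2. Inject about 10 µM GABA with your original LC flow and source settings, since both affect adduct formation. Seeing 145.097 at the same retention time would largely settle it. Include alpha- and beta-aminobutyric acid if available, since they are isomers.
3. Spike GABA into 5 µL of pooled QC and compare with an equally diluted control. Both 145 and, if detectable, 104 should rise.
4. If 145 elutes separately from these standards, collect targeted MS/MS with narrow isolation at 10, 20 and 40 eV on your strongest extract, then confirm any candidate with a standard.

Ask your collaborator to hold off on calling it new. If it is GABA, recalculate the fold change from 104.071, ideally with labeled GABA to correct for suppression in that crowded region, and report it as a known drought response. If 104 is too weak, quantify 145 against labeled GABA's adduct after checking linearity.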